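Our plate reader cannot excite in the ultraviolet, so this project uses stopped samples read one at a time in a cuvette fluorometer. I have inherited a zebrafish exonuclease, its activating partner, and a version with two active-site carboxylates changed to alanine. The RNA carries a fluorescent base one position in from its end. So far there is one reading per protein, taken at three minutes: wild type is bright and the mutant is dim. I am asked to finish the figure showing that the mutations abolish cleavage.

One early sample cannot support the word "abolish". This reporter comes free only on the second excision, so a slow enzyme could still be in its lag. Nor do the substitutions settle it. The comparable SARS-CoV-2 mutant, nsp14 D90A/E92A, may cleave 2-aminopurine RNA slowly when nsp10 is present, yet can look inactive by FRET or gel even with plenty of enzyme. That evidence is thin and the conflict unexplained, so I have to test my own protein.

First, I will run a pilot with 10 µM duplex RNA, 0.05 µM nuclease, 0.5 µM partner and 2 mM magnesium at 30°C, exciting at 310 nm and reading at 380 nm.

Second, I need equimolar standards of intact RNA and free reporter in the same stop solution. Conversion is (F − F_RNA)/(F_free − F_RNA). RNA incubated without enzyme defines zero.

Third, and most important here, I will sample closely at first and continue far beyond the wild-type plateau. If wild type reaches 95% at time T, a mutant with relative rate r converts about 1 − exp(−3rt/T). A hypothetical 5% mutant would be halfway done at 5T. A lone late sample would therefore understate the defect, so I will compare lags and the linear slopes that follow, per unit enzyme.

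Fourth, if the mutant brightens, I must not simply blame stray RNase. I will purify the subunits separately and run partner alone, each nuclease alone, and each mixture at matched concentrations. If one component cleaves about as well as the mixture, contamination is likely. If cleavage needs both, that favors catalysis by the mutant, though it cannot rule out a trace of wild type.

Finally, I will check the same preparation on a gel. The legend will say that activity was detected or not detected, and will give the conditions and detection limit.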